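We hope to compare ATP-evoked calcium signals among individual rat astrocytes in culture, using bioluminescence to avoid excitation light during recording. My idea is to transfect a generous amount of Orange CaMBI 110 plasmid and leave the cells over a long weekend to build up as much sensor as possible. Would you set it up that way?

I would begin with BRIC and diphenylterazine. In HeLa cells and cultured neurons, excess Orange CaMBI 110 collects into fluorescent puncta, and those cells are faint in bioluminescence and unresponsive, so accumulating sensor can backfire. BRIC responds more strongly in both, without puncta.

The effect isn't established for astrocytes, so if you need your original sensor, check fluorescence daily from the first morning, since HeLa cells have puncta by about 18 hours. Record while cells are diffuse and respond to ATP, remove punctate ones before examining traces, and report the percentage removed.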